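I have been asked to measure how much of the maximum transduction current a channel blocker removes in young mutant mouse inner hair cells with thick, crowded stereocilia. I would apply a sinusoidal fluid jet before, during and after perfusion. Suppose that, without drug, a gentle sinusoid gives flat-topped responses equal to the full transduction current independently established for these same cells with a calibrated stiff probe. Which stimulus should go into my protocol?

I should use the gentle sinusoid just as it is. The shape of the bundles did make me pause, because in immature Gipc3-knockout inner hair cells a sinusoid falls short of what the cell can deliver. There I would place an excitatory step between two equal bursts and report both responses. Merely matching wild-type amplitudes would not reassure me, since those knockouts do that too.

My benchmark, though, is the full current of the very cells I am recording, obtained by another route, and the jet already reaches it. That leaves nothing for a step to recruit.

I'll fix the pipette position and drive, average several baseline bursts, perfuse the blocker until the response settles, and average again. The blocked fraction is 1 − I(drug)/I(baseline), using peak-to-peak currents. Washout will help me distinguish block from rundown, and I'll keep an eye on the bundle so that I can reject sweeps if the rows come apart. The protocol gets one plain burst per sweep, at the present amplitude.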